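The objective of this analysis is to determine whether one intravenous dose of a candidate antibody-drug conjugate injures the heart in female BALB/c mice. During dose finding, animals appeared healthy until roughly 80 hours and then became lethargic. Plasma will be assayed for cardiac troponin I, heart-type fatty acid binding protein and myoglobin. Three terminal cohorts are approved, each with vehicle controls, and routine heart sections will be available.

The primary comparisons will be troponin against identically bled, time-matched controls at 24 and 48 hours, with the third cohort taken at 6–8 hours. Collection will not await lethargy, because markers can surge in outwardly healthy mice and normalize by illness despite lasting damage. Normal histology will neither exclude injury nor overturn elevated troponin. Because laboratories disagree about persistence beyond 36 hours, the analyst will examine each time separately to check this model's pattern. Negative conclusions will extend only to the hours tested.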